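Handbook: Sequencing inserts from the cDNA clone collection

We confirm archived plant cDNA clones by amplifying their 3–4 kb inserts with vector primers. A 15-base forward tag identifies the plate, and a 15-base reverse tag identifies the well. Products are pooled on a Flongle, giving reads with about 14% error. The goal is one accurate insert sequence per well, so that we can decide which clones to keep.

1. **Require both tags, with at most two edits each.** Set primer tolerance separately. Even well-spaced tags get confused in noisy reads. Four edits can admit other wells' reads and raise consensus error roughly tenfold, making good clones look mutated.
2. **Count reads after quality and length filtering.** Require 30 per well and plan for 100 or more, because shallow consensuses retain errors.
3. **Retry sparse wells at three edits, then resequence.** Never make up the shortfall at four, since polishing may not overcome foreign reads.
4. **Cluster each well's reads before building and polishing its consensus.** Another well's insert suggests tag crossover.
5. **Subsample a few deep wells repeatedly at several depths.** Compare the consensuses with Sanger sequences. If error is still declining at the planned depth, collect more reads.
6. **Leave some tag pairs unused, and test several tolerances.** These cutoffs have limited support and may differ for clones. Work below the setting at which the unused pairs' share of reads jumps.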